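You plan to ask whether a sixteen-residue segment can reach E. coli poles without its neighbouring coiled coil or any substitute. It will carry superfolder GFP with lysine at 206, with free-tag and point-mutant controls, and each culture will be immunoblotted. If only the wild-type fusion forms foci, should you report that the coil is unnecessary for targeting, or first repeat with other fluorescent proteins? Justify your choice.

Model answer: Cleavage of the fusion is the obvious concern, but the immunoblots will reveal that.

A small fragment is being represented by one heavily labelled version, and labels can alter binding. Mass tags, for instance, can cause phosphorylated peptides to escape a resin that captures their unlabelled forms. In localization mapping, the corresponding danger is that nominally monomeric mCherry apparently pairs fragments, replacing a deleted coiled coil while ordinary controls remain diffuse.

That error requires a tag that associates with itself. Lysine 206 disrupts GFP's dimer interface, so this construct already uses the strict monomer against which an mCherry result would be checked. Dimerizing variants would be informative if it failed to localize, but are not needed to interpret success.

Take the first course. Score about 100 cells in each of three cultures, and report that the segment localizes without an added dimerizer, leaving open whether the segment itself self-associates.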